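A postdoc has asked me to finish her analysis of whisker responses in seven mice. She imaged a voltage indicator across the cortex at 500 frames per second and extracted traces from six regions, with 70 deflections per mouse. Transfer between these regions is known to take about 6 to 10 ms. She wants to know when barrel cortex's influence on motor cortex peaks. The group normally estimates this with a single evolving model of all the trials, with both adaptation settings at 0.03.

Before reusing the group's approach, I should think about when pooling goes wrong. A jointly fitted General Linear Kalman Filter adapts fast and pays for it in variance. With sampling in the kilohertz range and constants around 0.02, it has many lags to fill and can produce false links that mask the real source, without any warning from the goodness of fit. The remedy then is to estimate connectivity trial by trial and average it.

Her camera, though, delivers one frame every 2 ms. That is already the rate to which I would reduce a fast recording before fitting jointly. The known delays span three to five frames, so they are resolved by a short model. Her question is also about timing, and separate fits would push the peak later.

I will keep the joint fit, using five lags and leaving both constants at 0.03. Then I will read off when the barrel-to-motor connection peaks in each mouse, make the routine comparison with physiological latencies, and send her the time courses.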